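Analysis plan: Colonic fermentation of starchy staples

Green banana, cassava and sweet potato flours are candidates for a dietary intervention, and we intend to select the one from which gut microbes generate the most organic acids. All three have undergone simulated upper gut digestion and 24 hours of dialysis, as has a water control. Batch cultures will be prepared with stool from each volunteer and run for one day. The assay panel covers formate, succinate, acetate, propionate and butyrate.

Sample every culture the moment stool has been mixed in, then centrifuge without delay and freeze the supernatant. Subtract these readings from the same vessel's later readings, acid by acid. Deduct the corresponding change in that donor's water control, and rank flours on the resulting net effect.

Ranking on final excess over water could reward a flour whose acids simply survived dialysis, even if microbes then consumed some. Because evidence about such persistence is sparse, tabulate starting concentrations against the control for each flour, and never substitute one flour's values for another's.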